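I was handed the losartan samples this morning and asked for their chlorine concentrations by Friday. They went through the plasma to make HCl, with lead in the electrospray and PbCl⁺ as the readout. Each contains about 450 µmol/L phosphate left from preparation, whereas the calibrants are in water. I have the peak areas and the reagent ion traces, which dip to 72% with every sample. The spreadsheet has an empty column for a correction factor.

First I must measure a known chlorine standard in 450 µmol/L phosphate and in water. The ratio of those blank-subtracted responses, phosphate over water, is what I will divide by. Using 0.72 would probably inflate my answers by a quarter, because lead's reagent loss runs about three times its chlorine signal loss in phosphate. Lead prefers chloride, as aqueous formation constants indicate, and the PbH₂PO₄⁺ that forms likely keeps ionizing HCl. I expect a factor near 0.9, but the evidence is thin, so I will also check recovery in a spiked sample.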